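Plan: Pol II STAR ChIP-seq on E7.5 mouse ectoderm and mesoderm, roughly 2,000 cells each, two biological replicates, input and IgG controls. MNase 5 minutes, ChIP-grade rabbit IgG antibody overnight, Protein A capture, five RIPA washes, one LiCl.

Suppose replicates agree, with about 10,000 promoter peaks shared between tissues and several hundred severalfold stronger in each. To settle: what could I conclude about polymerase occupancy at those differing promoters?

With only 2,000 cells and stringent washes, the first question is whether enough polymerase-bound chromatin survives to give a representative profile. Severe loss would produce sparse peaks, dropouts that differ between replicates, and poor enrichment over IgG. About 10,000 shared promoter peaks with agreeing biological replicates argues strongly against that. Weak sites may still be missed, but random loss is unlikely to reproduce severalfold differences at hundreds of the same promoters. Poorer recovery from one tissue would also tend to push differences one way, whereas yours run in both directions against a large shared background.

MNase releases open chromatin preferentially, so tissue differences in accessibility could contribute. To explain your result, though, that bias would have to be severalfold at those same promoters, and it would show in the matched input or IgG. I take your ChIP-grade rabbit antibody to be the anti-Pol II reagent, with nonimmune IgG run separately, so Protein A capture is appropriate and those controls address the concern directly.

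For peaks enriched over those controls, you could conclude that these promoters carry more Pol II in one tissue than the other, relative to the shared promoter set and averaged over the sampled cells. That is good evidence of tissue-biased polymerase occupancy between ectoderm and mesoderm. It could reflect a larger fraction of cells with polymerase at the promoter, or more frequent or longer residence in each cell. It would not by itself establish severalfold more transcription, because paused polymerase also produces promoter peaks. Gene-body signal or RNA data would address that further question, but the occupancy conclusion stands without them.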